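A cell biologist used to human serum would expect the transporter ABCA1 to handle a substantial share of the cholesterol leaving stimulated immune cells. With mouse serum, that expectation is severalfold too high, possibly because mice supply less of the particle that accepts its cargo.

Programs that count a protein's membrane crossings invite similar trust. Yet one that scores well across assorted proteins can do badly within a single family, for reasons not established. In both cases, a number earned in one population is applied to another.

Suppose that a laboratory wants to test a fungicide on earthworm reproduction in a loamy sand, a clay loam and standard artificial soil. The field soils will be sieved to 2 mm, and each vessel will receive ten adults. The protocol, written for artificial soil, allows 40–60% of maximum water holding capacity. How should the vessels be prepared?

That allowance also comes from one class of material, and such figures quietly assume that newcomers are built the same way. Artificial soil corresponds to human serum, and field soils to mouse serum. Here the reason for the mismatch is known: fine pores hold water tightly. The protocol will tend to overstate what worms can obtain, so thirst could depress breeding and distort the comparison.

Give every soil the same suction, the pull needed to withdraw its water. Measure water content at several suctions, from saturation to at least −300 hPa, and read off the amount at about −40 hPa. Natural soils, even loamy sands, can need 65–80% of capacity. Mix in the fungicide first, add the remaining water vessel by vessel, and check worm-free spares after two days.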